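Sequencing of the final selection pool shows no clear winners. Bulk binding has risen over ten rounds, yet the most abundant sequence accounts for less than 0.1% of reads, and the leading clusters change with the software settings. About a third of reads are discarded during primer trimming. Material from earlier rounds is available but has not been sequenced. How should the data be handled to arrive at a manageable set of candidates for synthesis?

Fix the trimming first, then sequence the earlier rounds and rank families by enrichment, which is usually more informative than final abundance.

Inspect a few hundred discarded reads. Look first for reverse orientation, then primer mismatches or offsets, then abnormal lengths. Search both strands with Cutadapt, allow 10 to 15% primer error, and keep inserts within about three bases of the design. Primer dimers can stay discarded, but check that you haven't lost an abundant family.

- Sequence rounds 4, 6, 8 and 10 together, plus the starting library if available, aiming for one to five million reads each with minimal PCR.
- Count exact sequences as reads per million, and distrust ratios based on fewer than about ten reads.
- Cluster at several edit distances, such as 3, 5 and 7 in FASTAptamer, keeping families that hold together and rise across rounds.
- Look for enriched short motifs and predicted loops, since many unrelated sequences sharing one binding motif could explain your result.

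Synthesise 20 to 30 candidates, one per family, mostly steady risers plus a few abundant sequences and motif representatives. Keep the primer regions initially, as they may contribute to folding, and include a scrambled control.

Before ordering, test the pool against the bare selection matrix, because background binders also raise bulk binding. If it binds, or nothing enriches, run two or three more stringent rounds with counter-selection.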